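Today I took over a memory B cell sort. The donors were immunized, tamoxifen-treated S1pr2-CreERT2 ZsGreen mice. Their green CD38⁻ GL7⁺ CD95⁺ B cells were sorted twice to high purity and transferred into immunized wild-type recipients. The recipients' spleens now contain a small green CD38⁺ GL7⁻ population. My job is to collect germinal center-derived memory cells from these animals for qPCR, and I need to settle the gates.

Normally I would take every green memory cell, which can mislead in intact reporter mice because the driver also labels activated cells that form memory outside germinal centers. There I would need a division reporter. Here, though, the only green cells the recipients received were purified germinal center cells, so the transfer already establishes ancestry. I will sort live B220⁺ CD38⁺ GL7⁻ ZsGreen⁺ singlets as usual, regardless of isotype or antigen binding. Labs differ on how specific this driver is, so I will check the donor purity plots while setting up.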